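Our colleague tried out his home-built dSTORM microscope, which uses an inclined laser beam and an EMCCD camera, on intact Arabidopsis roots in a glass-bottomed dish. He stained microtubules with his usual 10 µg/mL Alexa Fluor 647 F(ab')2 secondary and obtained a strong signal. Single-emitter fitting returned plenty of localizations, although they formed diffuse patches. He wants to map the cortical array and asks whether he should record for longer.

Reconstructions like this arise when too many dyes shine at once. To get past the cell wall, the beam must reach deeper than TIRF allows, adding defocused fluorescence to the root's own glow. Meanwhile, active dyes on heavily coated bundles overlap and are fitted at false positions. Longer recording would accumulate more of these errors. He should restain with far less secondary, since he may be 100-250 times above the useful level.

He should fix fresh roots, digest their walls gently, and quench for 20 minutes in 1 mg/mL sodium borohydride. After applying primary at about 1 µg/mL, he should divide them among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, or begin with 0.04 µg/mL if roots are scarce. Three hours at 37°C are followed by washing and postfixation.

With the roots in switching buffer and the beam just short of the critical angle, he should acquire 20,000-30,000 frames near 20 Hz. Blinks should span two to three frames, and beads should track drift.

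Each condition is then scored with σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), using the point spread function's standard deviation s, pixel size a, photons per event N and background noise b in photons per pixel. Omitting the last term would flatter hazy samples. The winner has the smallest σ while retaining unbroken filaments. Persistent haze calls for less antibody, whereas dotted filaments point to overdilution or damage.

Finally, he should superimpose about 30 isolated, point-like clusters and check their full width at half maximum against 2.35σ. Good preparations can reach roughly 40 nm and separate microtubules about 70 nm apart.

The likely optimum is 0.04-0.1 µg/mL, but the evidence is thin and not all labs find the same, so he needs to establish it on his own instrument.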